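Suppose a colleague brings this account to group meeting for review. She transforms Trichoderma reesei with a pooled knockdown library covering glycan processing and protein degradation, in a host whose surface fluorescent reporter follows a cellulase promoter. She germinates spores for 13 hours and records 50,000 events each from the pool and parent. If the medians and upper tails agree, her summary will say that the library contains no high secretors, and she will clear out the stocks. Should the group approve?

The proposed summary goes beyond her measurement. Hypersecretors can be present in such a library while its germlings look parental, and counting more events cannot reveal a difference that is absent at sampling.

She should grow the pool and a marker-matched parent on 2% glucose for 24 hours, then induce a tenfold dilution on 2% microcrystalline cellulose for 72 hours. Digestion at 30 °C in stabilized buffer, with 10 mg/mL lysing enzymes and 1 mg/mL cellulase, releases protoplasts that can retain fluorescence and expose a brighter subpopulation.

She can sort those singly into glucose minimal medium with 1 M sorbitol, taking triple her target to cover losses, and regenerate them for 96 hours at 28 °C. Not every bright cell yields a better producer, so each clone needs a five-day flask assay against the matched parent. Any advantage over random picking is unproven, and comparing about 20 clones of each kind would check it.

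The group should ask her to keep the stocks and repeat the comparison after induction.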